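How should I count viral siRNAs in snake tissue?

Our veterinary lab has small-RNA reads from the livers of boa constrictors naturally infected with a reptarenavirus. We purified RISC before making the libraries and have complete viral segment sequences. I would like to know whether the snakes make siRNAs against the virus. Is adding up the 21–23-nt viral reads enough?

Inspect your most abundant viral reads first, using soft-clipped alignment and full read lengths. In LCMV, another arenavirus, plentiful 5′-end fragments carry one non-templated G and seem to arise mostly without Dicer. They peak at 20 nt but reach your window, and purifying RISC does not remove them.

That evidence covers only LCMV, so check whether your reads start at segment ends with an extra G. If so, count those separately and report totals with and without them. Don't mask the ends, since that could also discard many real siRNAs.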